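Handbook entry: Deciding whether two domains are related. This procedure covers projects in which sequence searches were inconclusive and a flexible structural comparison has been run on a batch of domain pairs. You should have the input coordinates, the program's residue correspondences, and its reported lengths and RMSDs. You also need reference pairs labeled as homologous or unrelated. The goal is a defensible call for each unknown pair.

1. Save the N matches, preferably from before any final extension under a rigid distance cutoff, because that extension shifts both length and RMSD.

2. Discard the fragment transformations and the bent RMSD. This matters most: bending makes unrelated domains fit well too, even when bends are capped or penalized.

3. Center the matched Cα atoms from the input files, giving aᵢ and bᵢ. These coordinates preserve the overall arrangement.

4. Fit one rotation, so that misplaced fragments stay misplaced. Decompose Σbᵢaᵢᵀ = USVᵀ and set R = V diag(1, 1, det(VUᵀ)) Uᵀ.

5. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) without trimming, since bad fits are evidence.

6. Call homology when RMSD − mN is low, because longer matches deserve more tolerance. Tune m and the threshold on reference pairs at your required sensitivity.

7. Validate on withheld superfamilies, reporting hard decoys separately because random pairs flatter performance.

8. Review hinged proteins and shared folds by hand. Hinges can penalize true relatives, and separation within a fold is unproven.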